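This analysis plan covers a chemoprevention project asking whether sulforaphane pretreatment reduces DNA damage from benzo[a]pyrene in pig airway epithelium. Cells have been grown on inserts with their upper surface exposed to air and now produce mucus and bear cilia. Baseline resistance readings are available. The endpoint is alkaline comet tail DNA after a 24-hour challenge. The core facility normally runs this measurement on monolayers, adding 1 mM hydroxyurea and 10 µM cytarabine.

Mucus and cilia mark these cultures as differentiated, whereas the facility's repair inhibitors were set for monolayers. In differentiated bronchial tissue, those concentrations increase breaks with vehicle alone. That would shrink the benzo[a]pyrene response against which protection must be measured.

Our provisional condition will therefore be 0.25 mM hydroxyurea with 2.5 µM cytarabine, present basally throughout the challenge. Support for it is confined to one laboratory, and transfer to pig cells cannot be assumed. We will first test the facility mixture at full, half, quarter and eighth strength, and omit it from a fifth group. Each group will include vehicle and apical benzo[a]pyrene at 0.57 µg/cm², since 0.23 µg/cm² or less may be undetectable.

A strength qualifies if it reveals the challenge, keeps vehicle tail DNA within or below 20–30%, and does not itself impair resistance or increase lactate dehydrogenase release.

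Using insert medians, we will calculate challenged minus matched vehicle tail DNA, with and without inhibitors, and compare these differences between pretreatments. A smaller difference could reflect fewer adducts or slower incision.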